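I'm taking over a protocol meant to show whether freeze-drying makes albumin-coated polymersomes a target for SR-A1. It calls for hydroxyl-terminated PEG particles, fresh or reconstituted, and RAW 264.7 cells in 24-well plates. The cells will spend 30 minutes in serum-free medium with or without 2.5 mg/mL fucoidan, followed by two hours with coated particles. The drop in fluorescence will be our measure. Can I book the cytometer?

The whole answer is the gap between blocked and unblocked wells. That gap contains everything the blocker changes, so a side action can widen or close it. I remember that capsaicin, given to disable sensory nerves, also suppresses nitric oxide from the vessel lining, which makes nerves seem more important to dilation than they are.

That tells me to ask what else fucoidan does, though it can't supply the answer. As it happens, a saturating dose makes serum-free RAW 264.7 cells take up more protein-free polymersomes, with hydroxyl and other surfaces alike, and the reason is unknown. This would narrow my gap. I could end up calling freeze-drying harmless while the receptor was recognising the coat.

So I'll revise the plate before booking. Fresh and reconstituted particles each need an albumin-free counterpart, with and without fucoidan, on washed cells. In every biological replicate I'll subtract cell-only background and divide the fucoidan median by the vehicle median. Each coated ratio will be judged against its own bare ratio. If bare goes up and coated goes down, that supports recognition. If coated merely holds level while bare climbs, I'll look for masked blockade with an SR-A1 blocking antibody.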